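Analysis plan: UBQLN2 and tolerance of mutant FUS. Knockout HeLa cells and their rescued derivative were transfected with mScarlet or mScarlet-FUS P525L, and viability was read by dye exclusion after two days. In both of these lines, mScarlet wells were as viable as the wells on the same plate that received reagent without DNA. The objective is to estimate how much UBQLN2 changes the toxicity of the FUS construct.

The endpoint will be the viable fraction with the FUS construct divided by the viable fraction with mScarlet, calculated within each line. Such a ratio misleads when the tag itself kills cells with weak protein quality control, because their lowered denominator conceals both sensitivity and rescue. Here, mScarlet matches the no-DNA wells in the very derivatives being compared, so the denominator is sound. It also has the advantage of comparing transfected cells with transfected cells. We will compute the ratio for each independent transfection and report the difference between lines with its confidence interval.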